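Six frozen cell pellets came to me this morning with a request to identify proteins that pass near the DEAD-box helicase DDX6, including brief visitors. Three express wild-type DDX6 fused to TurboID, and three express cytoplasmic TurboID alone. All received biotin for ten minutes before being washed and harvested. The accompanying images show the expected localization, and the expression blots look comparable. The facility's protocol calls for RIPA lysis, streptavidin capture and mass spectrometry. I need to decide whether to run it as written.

Brief contacts with a DEAD-box protein make me think about release during ATP turnover. That matters in a native immunoprecipitation, where a partner must remain attached until the last wash. There I would try wild-type bait in EDTA alongside magnesium with and without nucleotide.

These cells, though, were labeled with biotin while alive. The neighbors already carry a covalent mark, and streptavidin captures each one directly. Whether DDX6 lets go after lysis has no bearing on their recovery. I have no reason to stall the enzyme or compare nucleotide conditions, so I am following the facility's protocol.

I will lyse all six pellets in RIPA with protease inhibitors, clear them, and load equal amounts of protein onto the beads. After the usual stringent washes, I will exchange into detergent-free buffer and digest for mass spectrometry. Then I will rank proteins by reproducible enrichment over TurboID alone. My report will call them neighbors of DDX6, since showing direct binding would take a separate experiment.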